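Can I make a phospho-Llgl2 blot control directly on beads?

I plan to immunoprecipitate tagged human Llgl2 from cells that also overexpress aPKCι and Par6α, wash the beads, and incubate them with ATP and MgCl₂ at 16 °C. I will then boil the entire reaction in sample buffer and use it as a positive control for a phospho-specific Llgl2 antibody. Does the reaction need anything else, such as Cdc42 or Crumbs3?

Best answer: ATP and magnesium in your usual kinase buffer should do.

This preparation needs extra care when the question is what releases the kinase from Llgl2. At 16 °C, ATP alone drives most aPKCι–Par6α off washed beads within minutes, which makes regulators look unnecessary. If the beads are first loaded with ADP and Mg²⁺, efficient release takes active Cdc42 and a Crumbs3 peptide as well. The difference probably arises because washing removes ADP that was stalling the enzyme.

You, however, are boiling the whole reaction to get phosphorylated protein. Bound and released kinase end up in the same lane, and you will draw no conclusion about regulation. An ADP preload would gain you nothing.

Include phosphatase inhibitors in the kinase reaction. Because Llgl2 may already carry phosphate from the cells, make your negative control by treating a separate portion of beads with lambda phosphatase, without inhibitors. Probe both for total Llgl2 to confirm equal loading, and go ahead with the plain ATP incubation.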